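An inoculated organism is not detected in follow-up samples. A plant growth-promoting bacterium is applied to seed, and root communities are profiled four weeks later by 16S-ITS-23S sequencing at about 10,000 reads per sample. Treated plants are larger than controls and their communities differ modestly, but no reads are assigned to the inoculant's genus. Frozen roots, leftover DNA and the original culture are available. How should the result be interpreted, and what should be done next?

The inoculant is undetected but not necessarily absent or even rare. It may persist at a low level, have acted early and declined, or be missed by the assay. Long-amplicon workflows can miss even an abundant genus, so read depth alone gives no abundance ceiling. This varies between labs and needs checking for this strain. The growth difference alone doesn't establish colonisation.

1. Sequence the original culture through the same workflow, alone and spiked into control root DNA at a known share, since misidentification, primer mismatches, unlinked rRNA genes or poor amplification in a mixture could hide it.
2. Search the raw root reads for its sequence, in case it was filtered or named differently, and check how much depth plant DNA consumed.
3. Run strain-specific qPCR on leftover DNA from treated and control plants, spiking control roots before extraction to establish the detection limit. Take any ceiling from that limit.
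4. If that is negative, repeat the trial with a killed-cell control, counting viable cells on seed and sampling roots at days 3, 7, 14 and 28.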